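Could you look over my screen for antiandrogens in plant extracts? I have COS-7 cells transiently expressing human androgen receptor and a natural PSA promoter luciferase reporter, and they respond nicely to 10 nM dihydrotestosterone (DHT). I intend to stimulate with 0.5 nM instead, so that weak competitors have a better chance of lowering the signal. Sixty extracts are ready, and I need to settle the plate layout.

Most people would simply lower the DHT, trusting its tight binding. However, PSA can respond strongly at 10 nM yet barely at 1 nM, leaving you nothing to inhibit.

First, test vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM without extracts. Include a reporter with tandem hormone response elements, which should respond at lower doses. Then screen on the rising part of your chosen reporter's curve, favoring the tandem construct if you need subnanomolar DHT. Laboratories disagree about this promoter gap, so verify it before spending extracts.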